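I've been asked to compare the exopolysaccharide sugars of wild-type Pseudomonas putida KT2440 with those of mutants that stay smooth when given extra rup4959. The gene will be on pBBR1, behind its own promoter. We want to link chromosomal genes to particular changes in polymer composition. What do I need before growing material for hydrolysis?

My first instinct is to electroporate and harvest whatever grows smooth. But some of these plasmids reportedly emerge rearranged from electroporation, though not conjugation, and disabling rup4959 removes crinkling. I could be analysing the sugars of a strain with a broken construct.

I'll use triparental mating and sequence each candidate's plasmid. Next I'll cure by unselected growth, confirm loss by antibiotic sensitivity and extraction, mate in fresh plasmid and score 50 streaks on selective LB after 48 hours at 30°C. Only mutants that remain smooth with intact plasmid will go for sugar analysis.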